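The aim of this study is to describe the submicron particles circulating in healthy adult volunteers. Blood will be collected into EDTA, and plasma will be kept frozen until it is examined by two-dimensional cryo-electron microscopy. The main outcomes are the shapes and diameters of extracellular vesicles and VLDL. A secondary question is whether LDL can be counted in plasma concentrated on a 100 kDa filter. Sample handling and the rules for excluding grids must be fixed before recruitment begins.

We will measure vesicles and VLDL after 35 nm size exclusion chromatography, and no ultrafiltered grid will be excluded solely for graininess and indistinct LDL. Human plasma washed on a 100 kDa filter gives a highly granular background in which VLDL is discernible and LDL is indistinct, although the support for this is limited to visual assessment of images. A rule demanding crisp LDL would therefore discard usable grids. Retained protein probably obscures the LDL, but crowded lipoproteins or losses to the filter or carbon are alternatives. Chromatography clears the background in each case.

1. Blood will be centrifuged twice at 2500 × g for 15 minutes at 20°C, and the plasma filtered at 800 nm.

2. For the main outcomes, 0.5 mL will be loaded on a 35 nm qEVoriginal Gen 2 column in DPBS. After the first 2.9 mL, four fractions of 0.4 mL will be collected and the second vitrified.

3. Vesicles and VLDL co-isolate, so they will be classified and measured separately within the same images. This fraction will supply no LDL counts, because the column is intended to remove LDL.

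4. For the secondary question, 1 mL of plasma will be diluted fourfold in DPBS and spun on a 100 kDa filter at 3200 × g for 55 minutes in total, with DPBS added between cycles.

5. Equal small volumes of purified LDL will be added to buffer and to retentate. Both will be imaged alongside unspiked retentate at similar ice thickness. If the spike is distinct only in buffer, plasma LDL counts will be declared unreliable. If it is distinct in both, scarce LDL in unspiked retentate will be read as pointing toward low content or preparation losses.

The report will present that comparison as its answer on LDL, and will take every vesicle and VLDL diameter from the second column fraction.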